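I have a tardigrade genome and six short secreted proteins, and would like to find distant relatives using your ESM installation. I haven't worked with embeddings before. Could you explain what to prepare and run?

An embedding is a list of numbers summarising a protein, and you search by ranking candidates whose numbers resemble those of your queries. ESM needs amino acid sequences, so prepare one FASTA file of your six proteins and another of candidates. Include annotated proteins plus ORFs of about 30 to 200 codons, ideally from transcripts too, because introns break genomic ORFs.

- Run SignalP and trim predicted signal peptides from both sets, so that secretion alone doesn't drive matches. Keep candidates without one, since their starts may be wrong.

- Embed both files with ESM-2 650M, preferably on a GPU. With the standard fair-esm script, the command is `python extract.py esm2_t33_650M_UR50D input.fasta out_dir --repr_layers 33 --include mean`. The script's location depends on the installation.

- Rank against each query separately in two ways: by Manhattan distance on the unnormalised vectors (sum the absolute differences, smallest first), and by cosine similarity after subtracting the mean candidate vector from every vector. Plain cosine can miss short relatives in whole-genome searches with the older ESM-1b, though this may not hold for your proteins or ESM-2. Inspect the top 50 or so, as there is no universal score cutoff.

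- If the six are related, first hide each among the full candidate set and see which ranking best lets the others retrieve it. Otherwise, keep both shortlists.

Run jackhmmer and tblastn as well, since they give significance estimates and tblastn can catch unannotated genes. Tardigrades have many disordered proteins that can match on composition alone, so try shuffled queries as controls. Trust hits most when they also share motifs, cysteine spacing or a confidently predicted fold.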